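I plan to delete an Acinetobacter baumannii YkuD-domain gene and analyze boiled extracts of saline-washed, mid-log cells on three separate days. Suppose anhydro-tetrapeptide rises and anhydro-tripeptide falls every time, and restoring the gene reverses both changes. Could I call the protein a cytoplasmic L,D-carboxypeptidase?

You would be treating two compounds as substrate and product when both can descend from a common source. Alter that source and their proportions move without any change in conversion between them.

Both fragments are shed by the wall. Without its periplasmic L,D-transpeptidase, the wall supplies less tripeptide, giving the same shift as carboxypeptidase loss. Your repeats and rescue would tie the effect to the gene, but you could still name the wrong enzyme.

To earn that name, show that UDP-MurNAc-tetrapeptide accumulates, which it doesn't in the transpeptidase mutant. Check that muramidase-digested sacculi retain 3-3 links and tripeptide stems. Then remove ampG from both strains and test cells and supernatant, where the anhydro-tetrapeptide difference should disappear if the enzyme acts after import. Until then, write that the gene affects the tetrapeptide-to-tripeptide balance of turnover products, with reaction and compartment unresolved.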